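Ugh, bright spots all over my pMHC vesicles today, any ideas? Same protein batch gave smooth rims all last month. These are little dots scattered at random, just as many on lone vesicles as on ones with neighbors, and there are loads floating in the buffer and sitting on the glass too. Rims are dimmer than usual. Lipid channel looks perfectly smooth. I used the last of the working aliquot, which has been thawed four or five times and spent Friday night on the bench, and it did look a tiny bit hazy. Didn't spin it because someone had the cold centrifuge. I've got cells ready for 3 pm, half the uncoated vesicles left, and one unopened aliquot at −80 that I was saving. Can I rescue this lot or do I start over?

Start over with the uncoated vesicles and the unopened aliquot. This is almost certainly aggregated pMHC from the thawing and the night on the bench, which also leaves less good protein for the rims. Washing won't reliably remove attached clumps, and they could trigger your cells artificially.

1. Thaw the new aliquot on ice and spin it at top speed, about 16,000 to 20,000 g, for 10 minutes. If the cold centrifuge is still busy, use a microfuge in the cold room, or five minutes at room temperature.
2. Take the upper supernatant, leaving the last few microliters behind.
3. Coat at your usual concentration and time, scaling the volume to the vesicles you have left. Keep a few uncoated as insurance, and block a fresh chamber meanwhile.
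4. Wash as usual and check a drop at last month's settings. If the rims are smooth and normally bright and the buffer is clear, go ahead.

Allow about 90 minutes. If you're running late, the cells can usually wait an hour in the incubator. Should the new aliquot give dots too, remake the buffer and filter your BSA, if you use it, then try the reserved vesicles. If that fails, postpone and repurify by size exclusion.

Snap-freeze the remaining good protein in single-use portions today, and line up another batch, since this is your last tube.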